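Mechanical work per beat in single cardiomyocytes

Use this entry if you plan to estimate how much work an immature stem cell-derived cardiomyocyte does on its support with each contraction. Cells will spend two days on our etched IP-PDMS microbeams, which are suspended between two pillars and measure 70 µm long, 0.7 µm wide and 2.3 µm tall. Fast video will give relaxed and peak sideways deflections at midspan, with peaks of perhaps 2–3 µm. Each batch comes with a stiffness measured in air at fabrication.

1. Set the fabrication value aside. These beams measure about sixfold less stiff in liquid, so it would exaggerate both beat force and work by that factor. Modeled stiffnesses are no substitute, as they run roughly three to eight times low.
2. Mount matching beams, printed at a substrate edge, at 90° in an AFM bath of 37°C medium. This reproduces the surroundings and direction of a beat.
3. With a calibrated tipless cantilever (k_c about 0.005 N/m), press slowly to 2 nN on rigid substrate and at midspan. Calculate k = k_c/[(S − 1)cos²θ], where S is rigid slope over beam slope and θ is the tilt. This removes the probe's own bending.
4. Remeasure on day two to cover the culture period. The value should hardly shift.
5. Continue to 3–4 µm of beam deflection, because a full beat might stretch the beam enough to stiffen it.
6. For a straight wet curve, report peak force kδ₁ and work ½k(δ₁² − δ₀²), where δ₀ and δ₁ are the relaxed and peak deflections. Otherwise, read force from the wet force–deflection curve and report the area under it between δ₀ and δ₁ as the work.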